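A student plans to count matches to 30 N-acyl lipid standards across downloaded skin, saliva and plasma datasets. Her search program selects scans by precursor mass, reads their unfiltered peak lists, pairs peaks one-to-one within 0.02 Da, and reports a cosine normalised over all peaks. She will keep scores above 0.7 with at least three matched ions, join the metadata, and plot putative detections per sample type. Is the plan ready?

Going directly from a search score to a count is hazardous when the score describes simplified spectra. Fast indexed tools can return many times more lipid hits than the original scans support, probably because peaks that disagree are hidden from the calculation. Their hits must all be rescored before counting.

The question is thus what this program compares. It reads unfiltered peak lists, and every unmatched peak lowers the cosine through the denominator. Selecting by precursor mass limits which scans are examined, but takes no fragments out of them. Her reported score is already the one that rescoring would produce.

The plan is ready. She can apply her cutoffs, join the metadata and plot the putative detections as intended.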